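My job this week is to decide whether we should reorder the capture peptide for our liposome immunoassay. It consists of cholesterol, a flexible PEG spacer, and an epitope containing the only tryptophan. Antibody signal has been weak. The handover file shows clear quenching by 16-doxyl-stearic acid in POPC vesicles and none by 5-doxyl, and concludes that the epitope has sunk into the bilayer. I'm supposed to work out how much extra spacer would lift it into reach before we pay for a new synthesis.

The order depends on the epitope being buried, and I don't yet know that it is. Buried tryptophans generally respond to both probes. Quenching by 16-doxyl alone can come from a residue in water, probably because the label snorkels to the interface. If I used its nominal depth, I could be designing around 1–2 nm of burial that doesn't exist. I need a location before I choose a spacer.

1. I'll verify that both fatty acids incorporated. Snorkeling is an inference from a narrow range of peptides and doesn't wholly account for a flat 5-doxyl curve.

2. I'll titrate acrylamide into the conjugate with and without vesicles, exciting at 290 nm. The fit is I₀/I = 1 + Ksv[Q], with I₀/I the unquenched-to-quenched intensity ratio and [Q] the acrylamide concentration. This is the deciding measurement. Burial should cut Ksv sharply, whereas losing a third is compatible with exposure. Untagged peptide goes alongside, since Ksv can fall somewhat even without binding.

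3. I'll overlay the buffer and vesicle spectra. Brightening with a blue shift suggests burial. A peak near 350 nm or a red shift suggests exposure, and anchoring might even uncover a tryptophan that was shielded in aggregates.

4. I'll test binding, because loose peptide would look exposed and could itself explain the weak assay. With di-8-ANEPPS in the vesicles, I'll record R, the 455/525 nm excitation ratio at 670 nm emission, and fit R/R₀ = 1 + A[P]/(Kd + [P]). R₀ is the ratio without peptide, [P] is peptide concentration, A is the limiting fractional change, and Kd is the apparent dissociation constant.

If the peptide binds and stays accessible, its tryptophan is already at or above the headgroups. I'll then investigate coating density and antibody clearance. A longer spacer might help with clearance, but the doxyl data can't specify its length. Poor binding would send me back to the anchoring. I'll redesign for burial only if strong protection and the spectra agree. The order waits until then.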